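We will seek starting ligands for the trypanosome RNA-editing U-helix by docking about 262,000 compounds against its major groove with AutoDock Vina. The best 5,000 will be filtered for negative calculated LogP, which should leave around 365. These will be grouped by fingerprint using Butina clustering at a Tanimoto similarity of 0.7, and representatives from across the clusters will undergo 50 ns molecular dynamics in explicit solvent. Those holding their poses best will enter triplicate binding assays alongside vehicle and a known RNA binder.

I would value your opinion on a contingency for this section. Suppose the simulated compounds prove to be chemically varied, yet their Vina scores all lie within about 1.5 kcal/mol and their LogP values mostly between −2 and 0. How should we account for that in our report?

The first question is which step would compress these properties. Fingerprint clustering could contribute, since related structures tend to share size and polarity. However, Butina clustering uses neither Vina score nor LogP, and sampling across clusters generally preserves variety. To explain the result, it would have to discard most of a much broader distribution among the 365 candidates. That is unlikely at a similarity of 0.7, which often leaves many small clusters and singletons. Comparing the representatives' ranges with those of all 365 would confirm this without further simulation.

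The earlier filters are a sufficient explanation. The best 5,000 compounds are only the top 1.9% of the library, and scores in such a tail crowd near the cutoff. The LogP filter then keeps about 7% of those and imposes a ceiling of zero. Because these come from the polar tail of a mostly more lipophilic population, most should lie just below that ceiling, with few below −2. Quite different scaffolds can meet both conditions, so structural diversity is entirely compatible with narrow property ranges.

A second risk is reading too much into the scores. Although 1.5 kcal/mol would represent roughly a tenfold affinity difference if accurate, Vina's errors are commonly at least that large, and it was not parameterised for RNA. The scores therefore establish neither similar affinities nor a dependable ranking. This has little effect on the plan, because pose stability and binding assays make the later decisions.

The report should present the pattern as an expected consequence of selection, with the distributions shown at each stage. Suitable wording would be: "The representatives were structurally diverse, while their narrow Vina score and calculated LogP ranges reflected prior selection of the top 1.9% of docked compounds and the requirement for negative LogP. Score differences within this set were not interpreted as affinity differences." No change to the clustering is needed.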